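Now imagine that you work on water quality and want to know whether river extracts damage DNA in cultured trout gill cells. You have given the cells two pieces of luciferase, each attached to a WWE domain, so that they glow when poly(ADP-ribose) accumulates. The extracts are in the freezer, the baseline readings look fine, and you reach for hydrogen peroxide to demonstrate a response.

Be sparing with it. Over half an hour, this reporter responds from about 12.5 to 50 micromolar, and more peroxide turns the light down. The hundreds of micromolar you would use for a blot could convince you that nothing works. Those limits come from one human line, so test doublings from about 3 to 200 micromolar and stay on the uphill side. Alongside, run the R163A mutant reporter, which cannot bind the polymer, and divide each line's mean by its own vehicle mean. If only the sensor brightens, you have poly(ADP-ribose). If both darken, you have interference.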